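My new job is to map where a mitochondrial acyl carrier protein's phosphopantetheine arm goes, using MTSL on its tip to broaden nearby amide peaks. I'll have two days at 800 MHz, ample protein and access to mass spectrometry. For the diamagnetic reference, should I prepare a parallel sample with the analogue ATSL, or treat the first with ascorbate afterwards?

The parallel sample assumes that differently modified molecules behave alike, yet any appendage can add or block contacts. I remember a yeast mutation that eases cell-division defects untagged but reportedly aggravates them tagged, by an unknown mechanism.

My appendage would be ATSL. In one other carrier it restrains the arm in two long-lived states, probably by sticking to the surface, and doubles the key peaks while showing one mass. If that happened here, undersized reference peaks would make my distances too long.

I'll reduce the MTSL sample, then. Once the paramagnetic data are complete, it gets fivefold excess ascorbate for two hours at 25 °C. I'll verify pH and full peak recovery, remeasure, and check against the holo spectrum for doubling.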